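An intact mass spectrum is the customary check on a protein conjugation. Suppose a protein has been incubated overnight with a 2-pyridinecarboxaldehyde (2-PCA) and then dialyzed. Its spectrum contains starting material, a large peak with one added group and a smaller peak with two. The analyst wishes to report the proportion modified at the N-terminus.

Reporting the large peak as N-terminal product could overstate the yield. A chain has only one N-terminus, so the double adduct points to another reactive site, and some singly modified molecules may be labeled only there. An off-target adduct might even outlast the intended one. Absence of lysine is no safeguard, since 2-PCAs can attach persistently elsewhere, although those sites and their prevalence remain unknown.

Calculate I₁/(I₀ + I₁ + I₂ + …), where each subscript counts the labels on a species of intensity I. Call this the single-label yield, and list multiple labeling separately. Assign a position only after digesting the conjugate and examining it by tandem mass spectrometry.

To obtain cleaner material, test other 2-PCAs and different chemistries, such as a triazolecarbaldehyde, on this same protein. Performance on another protein is a poor guide. Measure each reaction before and after 24 hours of cold dialysis, then continue dialyzing at the temperatures of storage and use. Prefer the reagent that preserves the most singly labeled, correctly modified protein over the required period.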